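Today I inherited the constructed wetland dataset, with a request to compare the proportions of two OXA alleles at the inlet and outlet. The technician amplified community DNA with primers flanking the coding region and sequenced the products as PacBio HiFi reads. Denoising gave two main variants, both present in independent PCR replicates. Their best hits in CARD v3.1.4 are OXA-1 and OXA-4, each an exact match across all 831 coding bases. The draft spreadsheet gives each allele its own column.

My first question is whether these two names stand for two real sequences. With short shotgun reads, several names can come from one gene, because this CARD release carries fragments of OXA-4 under the names OXA-33 and OXA-140. A read inside the shared stretch matches them equally well. If those were my leading hits, I would trace them to the full-length allele that contains them and confirm it by assembly before naming anything.

Here, however, each read spans the entire coding region. Both variants match complete references end to end, and their differences recur in separate PCRs. Neither name depends on a partial entry or an arbitrary tie. I can accept the best hits and keep both columns. Merging would erase real variation, and assembly has nothing to reconstruct.

I will carry on with the normal amplicon analysis.

1. I will apply the same quality, length, and chimera filters to every library, so that processing does not create a difference between inlet and outlet.
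2. I will inspect the extraction blanks and no-template controls, since stray amplicons could distort the proportions.
3. I will count each retained read once under its denoised variant. Any minor variants will keep their own rows.
4. For each sample, I will divide each allele's reads by all retained reads from this gene family. I will check that the PCR replicates agree before combining them.
5. I will compare inlet and outlet using independently collected samples as the replicates, because repeated PCRs measure only technical variation.
6. I will report OXA-1 and OXA-4 as two members of the OXA-1 family, giving identity, reference coverage, and the database release.

The figure legend should say that these are proportions among the copies our primers amplify. They do not measure copies per 16S gene or identify the host bacteria, and the request requires neither.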